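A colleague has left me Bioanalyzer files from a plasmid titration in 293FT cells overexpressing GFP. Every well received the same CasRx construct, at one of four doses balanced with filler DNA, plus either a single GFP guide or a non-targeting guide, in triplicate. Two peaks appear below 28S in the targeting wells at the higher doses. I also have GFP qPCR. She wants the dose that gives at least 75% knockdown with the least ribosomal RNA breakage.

Can I take these peaks at face value? They mislead when they are used to compare overall collateral damage between orthologs, because one enzyme may readily cut 28S while another spares it and disrupts many messages. That is how a trace can flatter DjCas13d beside hfCas13d.

Here every well contains CasRx, with the same targeting guide throughout. Its substrate preference is constant across the series, and rRNA breakage is the very thing she is asking about. The traces are the right measurement.

I'll integrate the two fragment peaks using the same windows in every file, then divide their combined area by that area plus the intact 28S area. Peak areas are more useful than the integrity number, which can stay normal when fragments are visible. At each dose I'll subtract the non-targeting value and plot the replicates alongside knockdown.

Among doses that reach 75%, I'll recommend the one with the smallest fragment fraction, taking the lower dose if two are indistinguishable. I can finish this from the files I have.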